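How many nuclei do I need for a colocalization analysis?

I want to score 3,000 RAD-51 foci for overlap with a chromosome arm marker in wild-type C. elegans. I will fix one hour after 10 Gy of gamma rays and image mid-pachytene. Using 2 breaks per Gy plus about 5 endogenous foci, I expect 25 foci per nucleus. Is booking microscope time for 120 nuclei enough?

You will probably need about 250. Break yields overpredict induced foci roughly threefold. At one hour, use foci ≈ 5 + 0.7 × Gy, which applies from about 10 to 30 Gy. Your dose gives around 12 per nucleus, and 3,000 / 12 = 250.

Alternatively, 30 Gy should give about 25, making 120 nuclei enough. Don't save time by going to 60 Gy, which erases the normal arm bias and would distort your overlap measurement.

Labs' results vary, so count foci in a small dose series before booking.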